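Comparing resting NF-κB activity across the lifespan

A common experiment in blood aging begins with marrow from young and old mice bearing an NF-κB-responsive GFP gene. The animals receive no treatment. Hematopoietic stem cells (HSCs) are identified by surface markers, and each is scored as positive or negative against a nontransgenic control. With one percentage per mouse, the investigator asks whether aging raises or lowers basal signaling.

A cell is counted only if it is bright enough and still looks like an HSC. For rare positives, an illustrative model is:

Positive fraction ≈ detectable activation rate / (GFP loss rate + excess exit rate of activated cells).

Subthreshold activity adds nothing to the numerator, and differentiation enlarges the denominator. Old marrow can therefore combine stronger signaling with a smaller positive fraction.

Establish the direction of change from the cells' own molecules. In fresh samples, quantify phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ cells, and Il6 mRNA and surface IL-6R and TLR4 in HSCs. A claim of reduced signaling requires these to decline.

Next examine the reporter. Compare HSCs with multipotent progenitors in each animal, verify induction after eight hours with LPS and Pam3CSK4, and compare secondary colony formation by positive and negative HSCs. Selective loss is plausible when the shortfall is specific to old HSCs, induction persists, and the positives' replating handicap widens with age.

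Neither explanation has been shown directly, and more sensitive reporters may show no reversal.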